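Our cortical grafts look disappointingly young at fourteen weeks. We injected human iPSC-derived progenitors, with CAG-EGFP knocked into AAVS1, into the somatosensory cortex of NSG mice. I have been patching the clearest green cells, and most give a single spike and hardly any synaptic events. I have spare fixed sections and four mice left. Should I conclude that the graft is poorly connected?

For now, that conclusion covers only green cells. Differentiating neurons can silence EGFP despite the safe harbor, so your best-connected cells may be invisible. This bias is plausible but poorly measured.

In your spare sections, find neurons by STEM121 and MAP2 with the green channel hidden. Then count how many have enough unamplified EGFP to be seen on your rig. In the remaining mice, record dim and nonfluorescent cells alongside bright ones, using a red fill to verify human neuronal identity later. Compare their spiking and input, since the dark neurons could also be immature.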